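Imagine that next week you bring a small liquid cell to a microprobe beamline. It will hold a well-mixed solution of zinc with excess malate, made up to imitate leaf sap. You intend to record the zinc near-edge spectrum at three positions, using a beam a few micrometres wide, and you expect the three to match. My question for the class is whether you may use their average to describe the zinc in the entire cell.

A microbeam spectrum describes only the zinc that the beam passes through. To extend it to a whole sample, you need a reason to believe that your points cover the pools holding most of the metal.

In a zinc-rich leaf, matching spectra would not give you that reason. Points on and off the hotspots of contaminated spinach can look rather alike, and yet the hotspots resemble zinc histidine while the ground leaf is closer to zinc malate. There you would report the points as local and take a bulk spectrum for the leaf.

Now, what is in our cell? It is a well-mixed solution, so every position has the same composition as the whole. Several zinc complexes may coexist, but the beam meets them in the same proportions wherever you aim it. A wider beam would simply see more of the same liquid.

So calibrate against zinc foil, compare successive scans for beam damage, and average the undamaged ones. You may report that average for the entire cell.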